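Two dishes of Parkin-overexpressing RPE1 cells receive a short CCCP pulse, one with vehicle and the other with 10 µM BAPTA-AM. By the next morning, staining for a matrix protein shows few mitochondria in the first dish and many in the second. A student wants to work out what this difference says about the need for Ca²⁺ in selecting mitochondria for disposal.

Roughly, clearance = S × F, where S represents mitochondria-specific steps and F is general autophagic flux. Since 10 µM BAPTA-AM can lower F, reduced clearance implicates S only once F is shown to hold steady.

LC3-II reflects production minus degradation. Blocking degradation with bafilomycin A1 (200 nM, about 2 h) therefore gives F ≈ LC3-II with bafilomycin − LC3-II without, after normalizing for loading.

Measure this at 0, 2.5, 5 and 10 µM, with and without CCCP, and compare clearance only where F stays near vehicle. Expect about 5 µM to qualify, but verify it, since evidence is limited.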